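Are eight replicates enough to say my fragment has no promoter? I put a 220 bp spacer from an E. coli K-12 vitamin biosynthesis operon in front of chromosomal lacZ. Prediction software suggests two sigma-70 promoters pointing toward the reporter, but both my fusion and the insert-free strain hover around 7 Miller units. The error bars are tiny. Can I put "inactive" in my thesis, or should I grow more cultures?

Make a version of your spacer with both −10 elements inactivated, and measure against that. Your current comparison assumes that adding 220 bp leaves background untouched. If the spacer reduces read-through or breaks a cryptic junction promoter, its own promoter could simply bring the total back to 7. Extra replicates only sharpen the wrong comparison.

Check both strands and map the starts if possible. Then change A to T at −11 in each candidate, without altering length, junctions or regulator binding. Build both singles and the double. Only the double is your baseline, since silencing one promoter may free its neighbor from interference.

Assay everything together, including the insert-free strain. Subtract the double mutant's mean from the intact mean. With independent cultures, the standard error is √(SE₁² + SE₂²).

A reproducible decrease in the double mutant means the spacer is active, which you can check by looking for an in vitro transcript that the mutations abolish. No decrease means no activity was detected from those elements under your conditions. Until then, write "indistinguishable from the no-insert control; weak activity unresolved."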